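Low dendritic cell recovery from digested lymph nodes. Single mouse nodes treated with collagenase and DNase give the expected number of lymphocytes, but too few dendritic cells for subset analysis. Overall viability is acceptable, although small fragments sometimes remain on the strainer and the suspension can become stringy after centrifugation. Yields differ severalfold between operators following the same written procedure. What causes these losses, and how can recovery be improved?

The likeliest cause is incomplete digestion. Lymphocytes fall out of a node easily, whereas many dendritic cells stay attached to the stroma, in those fragments on the strainer. Open the capsule and digest in 1 ml of RPMI with 2% serum, 1 mg/ml collagenase D and 0.1 mg/ml DNase I for 25 to 30 minutes at 37°C, pipetting every 10 minutes. Let fragments settle, move the supernatant to ice and give the remainder fresh enzyme until nothing visible remains.

The second loss is clumping. Stringiness indicates DNA from damaged cells, and dendritic cells also cluster with T cells. Use fresh DNase, then add EDTA to 10 mM for five minutes, only after digestion because it inhibits both enzymes. Wash in cold buffer with 2 mM EDTA, spin at 300 to 400 g and loosen pellets promptly.

Also check that tight scatter gates aren't excluding these larger cells.

To locate the loss, redigest the strainer residue and stain for CD11c and MHC II, using counting beads. Plentiful dendritic cells there implicate digestion, while a drop across the wash implicates clumping or aspiration. Have operators compare contralateral nodes, then standardise mincing, pipetting and the endpoint.

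Dendritic cells make up only around 1% of a resting node, so rare subsets may still require pooling.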